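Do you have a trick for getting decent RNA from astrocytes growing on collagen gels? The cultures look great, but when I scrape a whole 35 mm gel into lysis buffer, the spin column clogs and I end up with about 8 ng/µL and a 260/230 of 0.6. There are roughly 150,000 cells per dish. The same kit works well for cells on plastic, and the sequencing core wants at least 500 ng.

Lyse the cells where they sit and leave the gel behind. Collagen is almost certainly clogging the column and trapping guanidine, while the gel's water dilutes your lysis buffer. Your 150,000 cells should contain roughly 1 µg or more.

Rinse with PBS, drain thoroughly, and add 1 mL of TRIzol. Rock for about a minute, pipette over the surface without scraping, and collect. Spin at 12,000 g for 10 minutes at 4 °C to remove fragments, then extract the supernatant with 200 µL of chloroform. Mix the aqueous phase with an equal volume of 70% ethanol and load your usual column. Include DNase, an extra ethanol-based wash and a dry spin, then elute in 30 µL, passing the eluate through twice.

If you'd rather avoid phenol, do the same surface lysis with your kit buffer and add a proteinase K digestion, following the manufacturer's fibrous tissue protocol. If the astrocytes have grown into the gel, homogenise the whole thing in three volumes of TRIzol LS. I'd keep collagenase as a last resort, since warm digestion can change expression.

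Try one spare dish first, and pool two if it falls short. Measure by Qubit and check integrity before submitting, because absorbance readings and ratios are unreliable at 8 ng/µL. About 20 ng/µL in 30 µL will cover the core's requirement.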